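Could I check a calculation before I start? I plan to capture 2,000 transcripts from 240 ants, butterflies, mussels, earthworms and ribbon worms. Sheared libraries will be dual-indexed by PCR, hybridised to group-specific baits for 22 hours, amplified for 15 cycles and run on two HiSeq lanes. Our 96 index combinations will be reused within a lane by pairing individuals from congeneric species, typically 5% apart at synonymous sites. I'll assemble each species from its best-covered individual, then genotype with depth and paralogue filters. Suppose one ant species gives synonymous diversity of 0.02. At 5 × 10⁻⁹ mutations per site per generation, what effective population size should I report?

The arithmetic is Ne = π/4μ = 0.02/(2 × 10⁻⁸), or one million, but it assumes that each individual's reads are its own. With 120 libraries and 96 combinations per lane, at least 24 pairs share an index, involving 40% of your animals. Only sequence can separate those reads.

A 100-base coding read holds roughly 25 synonymous sites, so congeners differ by only one or two bases per read, and perhaps a quarter of reads will be identical. Both species will be captured by the same baits and map to either reference. A shared library will therefore look like a hybrid, with fixed differences called as heterozygous sites. Your best-covered individual may well be such a mixture, compromising the assembly too.

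If a fraction f of called alleles is foreign, the added diversity is roughly 2f(1 − f) × 0.05. With 40% of individuals mixed evenly, f is 0.2 and the addition is 0.016, nearly your whole signal. Ordinary index hopping, around a percent or less, is minor by comparison. Depth filters won't reliably catch a twofold excess amid capture variation, and paralogue filters will either miss mixtures confined to some individuals or discard real loci with them.

I wouldn't report one million from this design. For a species with shared indexes it is probably an overestimate, possibly severalfold. Use at least 120 unique combinations per lane, or three lanes of 80, keeping libraries with the same index apart during capture and amplification too. If 0.02 survives that, report roughly one million.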